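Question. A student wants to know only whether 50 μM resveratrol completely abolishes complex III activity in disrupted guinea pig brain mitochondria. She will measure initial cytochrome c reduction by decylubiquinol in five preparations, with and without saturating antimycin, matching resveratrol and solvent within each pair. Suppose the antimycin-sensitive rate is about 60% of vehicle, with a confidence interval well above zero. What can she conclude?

Model answer. Incomplete blockade in the blanks is not an issue, because the antimycin is saturating.

An electron-donating compound in a difference assay does invite caution, since a competing reaction may run faster when the enzyme is stopped. Resveratrol can raise the antimycin-insensitive rate under an unchanged total, probably in this way, and so imitate partial inhibition.

That may well occur here, but it would matter only if she were explaining the missing 40%. She is asking whether any activity survives. An inflated blank makes the surviving activity look smaller, and a completely inactive enzyme would leave antimycin nothing to block.

Ordinary subtraction therefore answers her question. She should report the sensitive rate with its interval and conclude that complex III activity is not abolished at this dose.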